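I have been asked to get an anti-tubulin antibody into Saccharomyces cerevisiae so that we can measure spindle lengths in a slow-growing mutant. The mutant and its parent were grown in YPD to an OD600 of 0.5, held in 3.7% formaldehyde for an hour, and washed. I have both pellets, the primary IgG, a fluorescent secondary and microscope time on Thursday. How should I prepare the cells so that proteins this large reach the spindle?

I should digest the wall and follow ordinary yeast immunofluorescence.

I did pause over the digestion, because a large protein does not always call for it. When the peptide reagent Xfect carries protein into living S. cerevisiae, even tetrameric β-galactosidase enters intact cells about as well as spheroplasts. For that job I would keep the wall and work on buffer and growth phase. But these pellets have spent an hour in formaldehyde. The cells are fixed, and my antibodies must reach their target by diffusion, which the wall and membranes really do obstruct.

Here is my plan for both strains.

1. I will wash the cells into 1.2 M sorbitol with 0.1 M potassium phosphate, pH 7.5.
2. I will add Zymolyase and β-mercaptoethanol and incubate at 30°C, checking a drop by phase contrast every ten minutes. I want most cells dark gray. Bright cells are underdigested, while pale ghosts have gone too far.
3. I will spin gently, wash in sorbitol buffer, and let the cells settle on polylysine-coated slides.
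4. I will permeabilize them at −20°C in methanol for six minutes and acetone for 30 seconds, then let the slides dry.
5. I will block for 30 minutes in PBS containing 1% BSA.
6. I will apply the primary antibody overnight at 4°C in a humid chamber, leaving it off one well per strain to reveal background.
7. I will wash, apply the secondary for an hour in the dark, wash again, and mount in antifade medium with DAPI.
8. I will collect z-stacks with identical settings and measure each spindle from pole to pole.

The mutant may digest at a different rate from its parent, so I will judge each tube by appearance. If I start on Wednesday, the slides will be ready in time.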